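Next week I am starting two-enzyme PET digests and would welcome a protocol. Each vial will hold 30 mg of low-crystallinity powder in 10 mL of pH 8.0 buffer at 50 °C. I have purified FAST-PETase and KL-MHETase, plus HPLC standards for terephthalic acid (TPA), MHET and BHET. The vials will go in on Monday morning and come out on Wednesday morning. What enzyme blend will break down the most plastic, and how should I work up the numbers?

Use about one KL-MHETase molecule for every three of FAST-PETase, and expect it to look disappointing on Tuesday. At 24 hours, the more free KL-MHETase you add, the purer the TPA and the lower the conversion. An intermediate dose passes FAST-PETase alone only between 36 and 48 hours, possibly because it relieves inhibition by MHET. A Tuesday ranking would therefore discard a blend that wins on Wednesday. Not every lab gets the same result, so build a check into your first run.

1. Convert both enzyme stocks to molar concentrations, and choose one FAST-PETase loading for all vials. Add KL-MHETase on top of it, because holding total protein constant would take away some of the enzyme that attacks the plastic.
2. Set up nine vials, recording the powder mass in each. Three get FAST-PETase alone, three get KL-MHETase at 1:3, and three get it at 1:1. Match the volumes with buffer.
3. Withdraw small, equal samples at 24 and 48 hours. Quench them immediately, remove particles, and quantify all three products against your standards.
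4. Turn concentrations into moles per vial, allowing for dilution and the earlier withdrawal.
5. Calculate conversion as 192.2 g/mol × (moles of TPA + MHET + BHET) ÷ initial grams of PET. For 30 mg, complete conversion corresponds to about 156 µmol.
6. Calculate purity as TPA divided by the same molar sum, and keep it in its own column, since clean product can conceal slow digestion.
7. Compare each blend's conversion with that of the FAST-PETase-only vials from the same day.

If the blends are behind on Tuesday and one leads on Wednesday, use Wednesday's winner. If they are never behind, add KL-MHETase as needed to clear MHET, up to 1:1. If both are still behind on Wednesday, try a ratio below 1:3 next, or hold the KL-MHETase back until digestion is over.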